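Two substitutions in its lipid-binding domain keep the protein TKS5 off endosomes. Lipids therefore look essential, yet most of the effect comes from one substitution breaking its association with a membrane protein.

Similarly, starved Zymomonas bacteria lacking ATP synthase's catalytic part show no ATP rise after acid. For unknown reasons they also make ATP poorly by other routes, so the synthase can get excessive credit. Each mutant has more defects than its label admits.

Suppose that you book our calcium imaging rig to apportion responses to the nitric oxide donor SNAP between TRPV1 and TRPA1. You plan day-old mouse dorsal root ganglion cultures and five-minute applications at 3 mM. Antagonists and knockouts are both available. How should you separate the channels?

Apportioning by removal charges any collateral damage to the part removed. Here TRPA1 could be the unnoticed casualty, like TKS5's protein contact or the bacterium's other ATP supplies, making TRPV1 seem responsible for everything.

TRPV1 deletion can indeed nearly erase TRPA1's slow SNAP responses, while acute blockade leaves most intact. We recommend starting with wildtype cells, applying 1 µM BCTC against TRPV1 or 100 µM AP-18 against TRPA1 three minutes ahead. Experience differs across laboratories and agonists, so pilot each knockout alongside, recording response size and frequency. Where deletion removes something that effective blockade spares, suspect a weakened partner before assigning that response.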